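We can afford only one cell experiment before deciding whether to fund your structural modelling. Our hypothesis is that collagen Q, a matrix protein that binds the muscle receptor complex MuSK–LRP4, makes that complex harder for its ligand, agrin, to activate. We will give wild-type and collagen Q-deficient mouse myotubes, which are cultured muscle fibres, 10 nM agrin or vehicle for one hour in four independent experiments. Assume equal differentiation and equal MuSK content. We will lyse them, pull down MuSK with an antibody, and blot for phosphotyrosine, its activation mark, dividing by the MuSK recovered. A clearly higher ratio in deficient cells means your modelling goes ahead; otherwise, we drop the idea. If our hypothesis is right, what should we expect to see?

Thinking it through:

If collagen Q restrains the receptor, removing it should increase phosphorylation of the MuSK that agrin can reach. Is that what this ratio measures? Agrin acts at the cell surface, whereas the antibody collects MuSK from the whole lysate, including receptor in the secretory pathway and endosomes.

Does equal MuSK content guarantee equal surface MuSK? No, because receptors are continually delivered, internalized and recycled. A matrix protein that binds the complex can help retain it at the membrane, and deficient myotubes will have lacked that anchor throughout differentiation. Suppose wild-type cells expose 60 percent of their MuSK and agrin activates half, giving 30 percent overall. If deficient cells expose only 30 percent and agrin activates 80 percent of that, the result is 24 percent. In this illustration each accessible receptor is much easier to activate, yet the blot ratio falls.

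Could the dose also hide an effect? Neural agrin works at subnanomolar concentrations, so 10 nM for an hour is probably near saturation. If collagen Q shifted the half-maximal dose from 0.2 to 1 nM, a simple saturation curve would give 98 versus 91 percent activation. Four blots would hardly resolve that, despite a fivefold change in sensitivity.

What about uneven recovery or background phosphorylation? Dividing by recovered MuSK handles the first, and vehicle controls reveal the second. With differentiation also equal, neither worries me much.

Even if your hypothesis is right, then, I would expect that the ratio could well be unchanged or lower in deficient cells. I am unsure how large any surface loss would be, but fairly confident that your rule risks discarding a correct idea. I would spend the one experiment on a version with two changes: label surface proteins with membrane-impermeant biotin so that you measure phosphorylation per surface MuSK, and include a subsaturating agrin dose. Let that comparison decide whether the modelling is funded.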